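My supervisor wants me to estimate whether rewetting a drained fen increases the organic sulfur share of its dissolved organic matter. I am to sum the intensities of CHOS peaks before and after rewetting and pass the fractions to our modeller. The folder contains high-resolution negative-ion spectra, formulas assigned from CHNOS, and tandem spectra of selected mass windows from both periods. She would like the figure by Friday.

My sums assume that CHOS peaks contain only sulfur compounds, yet unresolved P, Cl or F ions could contribute and mimic a trend. Before any subformula filter removes the clues, I'll match all measured, singly charged precursor-to-fragment gaps in each window against same-polarity losses including those elements (±0.2 mDa). Where formula-breaking matches repeatedly beat decoys, I'll redo the assignment with more elements and inspect isotopologues. Matches can't tell me the hidden share, so I'll plot the fractions with and without flagged peaks and label unfragmented masses as unchecked.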